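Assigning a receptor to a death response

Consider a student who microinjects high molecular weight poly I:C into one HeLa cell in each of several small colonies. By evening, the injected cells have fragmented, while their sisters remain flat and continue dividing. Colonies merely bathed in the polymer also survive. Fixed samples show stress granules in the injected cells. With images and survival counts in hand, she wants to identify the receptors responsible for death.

Surviving sisters cannot exclude endosomal sensing within the injected cell. In HeLa, PKR arrests translation and depletes cFLIP, allowing otherwise tolerated endosomal TRIF signalling to kill through caspase 8. She should therefore follow injections for 3 to 24 hours in cells lacking PKR, TRIF or both, and with endosomal acidification blocked. She should then apply external poly I:C and drug-controlled PKR activation, separately and simultaneously. Combined fractional survival below the product of the separate values suggests synergy, which single treatments miss. Attributing the TRIF signal to TLR3 requires deleting that receptor.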